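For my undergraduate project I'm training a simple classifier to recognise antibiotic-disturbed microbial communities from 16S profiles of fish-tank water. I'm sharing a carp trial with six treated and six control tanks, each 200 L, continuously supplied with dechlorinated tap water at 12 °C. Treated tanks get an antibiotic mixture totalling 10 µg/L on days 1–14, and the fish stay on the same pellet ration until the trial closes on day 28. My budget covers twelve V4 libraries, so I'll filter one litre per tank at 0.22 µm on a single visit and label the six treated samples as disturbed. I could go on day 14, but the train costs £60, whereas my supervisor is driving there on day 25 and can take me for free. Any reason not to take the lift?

The lift is a bargain only if the treated communities are still disturbed on day 25, eleven days after dosing ends. Several features favour persistence. Water at 12 °C slows microbial growth, and fish guts and tank biofilms can retain altered communities and shed them into the water. The unchanged pellet ration also avoids any confounding change of diet, although it keeps feeding the same organisms in both groups.

The water supply matters more. Besides keeping the carp healthy, it washes out both the antibiotics and the suspended bacteria being sampled, while delivering the same incoming microbes to all twelve tanks. The flow rate is not given, but at an illustrative one tank volume per day, well under 0.01% of the day 14 water would remain on day 25. Cold does not slow that dilution. Any remaining signal would therefore depend mainly on shedding from fish and surfaces, which will themselves have had eleven days to recover from a modest dose.

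A lasting effect is possible, but the project would be staked on it. If the communities have converged, six samples labelled as disturbed would really be only previously exposed, and a classifier with twelve samples and hundreds of taxa could easily fit chance differences between tanks. With a single visit, there would be no way to distinguish recovery from a treatment that never had an effect. Day 14 does not guarantee a detectable shift at 10 µg/L either, but it does match the label to two weeks of ongoing exposure.

Pay the £60 and sample on day 14, before dosing stops. How much recovery would occur by day 25 is uncertain, but the earlier date is very likely the better use of the only twelve libraries available.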